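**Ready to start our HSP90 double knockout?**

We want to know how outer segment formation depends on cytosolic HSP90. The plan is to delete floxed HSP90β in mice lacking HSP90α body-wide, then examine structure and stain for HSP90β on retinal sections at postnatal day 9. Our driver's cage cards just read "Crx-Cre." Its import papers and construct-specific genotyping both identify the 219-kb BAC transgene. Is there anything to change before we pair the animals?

**Best answer**

No, your plan is sound. That cage label would be a concern if it were your only information, because it can also refer to the 12-kb line. That driver recombines in the retinal pigment epithelium as well as photoreceptors, and in this double knockout it causes whorls in the photoreceptor nuclear layer, small bodies and misaligned teeth. Its defects cannot simply be put down to photoreceptors.

Your genotyping settles the matter. You already have BAC-Crx-Cre, the recommended driver, which acts in the neural retina without detectable recombination in the pigment epithelium. Expect normally growing pups with grossly intact early layers, in which most photoreceptors fail to build outer segments. Rapid degeneration follows, leaving only a few rows of nuclei by day 17, so day 9 is a good time to look.

Sections are also the right way to confirm deletion, because HSP90β in the inner retina hides the loss on whole-retina blots. Write the full line name on the cards and set up your matings.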